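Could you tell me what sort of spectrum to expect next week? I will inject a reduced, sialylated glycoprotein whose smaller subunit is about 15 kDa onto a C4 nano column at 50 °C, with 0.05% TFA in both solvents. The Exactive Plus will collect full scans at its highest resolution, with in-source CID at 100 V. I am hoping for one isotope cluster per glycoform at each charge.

Your hope rests on one stage of the instrument, turned fully up, delivering ions free of the solvent's additives. But a maximum only marks the end of a control's range. A weakly bound partner leaves when enough energy gets into the complex, and the dial doesn't tell you whether it has.

Your additive is TFA, so I would expect each glycoform to be followed by up to three satellites, at multiples of 113.993 divided by the charge. The true peaks will be weaker, and the extra ones could be catalogued as new glycoforms.

On an Exactive Plus, adducts can stay near 30% whether in-source CID is off or at 100 V. All Ion Fragmentation at its minimum of 10 eV brings them to roughly 3%, probably because activation in the nitrogen-filled cell is more effective. Experience is limited to one protein, so run yours with it on and off, and check that sialic acid loss (291.095 Da) doesn't rise.

Don't count on halving the TFA or mixing it with difluoroacetic acid, since adducts survive both. For the cleanest spectrum, accept somewhat poorer separation, use 0.05% difluoroacetic acid as the only acid, and acquire at 10 eV in the cell.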